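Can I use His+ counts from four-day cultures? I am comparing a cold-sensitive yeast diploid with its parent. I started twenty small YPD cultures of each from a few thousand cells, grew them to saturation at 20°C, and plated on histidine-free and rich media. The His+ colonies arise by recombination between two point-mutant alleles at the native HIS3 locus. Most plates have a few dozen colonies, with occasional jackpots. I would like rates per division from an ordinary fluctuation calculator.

Yes, go ahead with the ordinary analysis.

Four days at 20°C would worry me if your colonies reported Ty1 retromobility through his3AI. In that assay, the His+ fraction declines during regrowth, and early stationary cultures can give apparent rates around sixfold below those of growing ones. People using it should match doublings, harvest in mid-exponential phase, and plate directly. The likely, though unproven, explanation is a cost of Ty1 activity to the cells that become marked.

Your colonies come from recombination that restores a normal HIS3 gene. Selecting them does not pick out cells with high Ty1 activity, and YPD supplies histidine to everyone. The usual assumption that marked and unmarked cells grow about equally well is therefore reasonable, and saturation is a normal endpoint.

Enter all the counts, including the jackpots, into a Luria–Delbrück maximum-likelihood estimator, specifying the fraction plated. That gives m, the expected number of events per culture. Divide m by the final viable cells per culture, using each strain's own rich-plate counts, and report both rates with confidence intervals.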